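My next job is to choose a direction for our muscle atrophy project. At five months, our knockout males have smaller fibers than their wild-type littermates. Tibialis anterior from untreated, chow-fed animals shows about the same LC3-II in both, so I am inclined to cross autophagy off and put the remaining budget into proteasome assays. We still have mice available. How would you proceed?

Keep autophagy on the list until you have measured turnover, because formation and disposal can change together while LC3-II stays level.

Begin by giving fed wild types two intraperitoneal doses of colchicine, 0.4 mg/kg each and 24 hours apart, alongside vehicle controls. Blot the muscle a day after the second dose. Expect LC3-II to build up, but verify it, since that does not happen in everyone's hands.

Once it does, repeat with both genotypes fed, using the pilot's variability to choose numbers. Compare their colchicine-minus-vehicle differences in normalized LC3-II through the genotype-by-treatment interaction.

If nothing builds up, or you suspect a fault in induced autophagy, include parallel groups deprived of food during dosing. Obtain approval, supply water, monitor closely and pilot the shortest workable fast, because atrophic mice may cope badly. Do not try 0.6 mg/kg, which can kill.

Move basal autophagy down your priorities only if fed controls respond and the interaction's confidence interval excludes a meaningful difference. Unresponsive controls leave that question open, and fasted groups answer only for induced flux.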